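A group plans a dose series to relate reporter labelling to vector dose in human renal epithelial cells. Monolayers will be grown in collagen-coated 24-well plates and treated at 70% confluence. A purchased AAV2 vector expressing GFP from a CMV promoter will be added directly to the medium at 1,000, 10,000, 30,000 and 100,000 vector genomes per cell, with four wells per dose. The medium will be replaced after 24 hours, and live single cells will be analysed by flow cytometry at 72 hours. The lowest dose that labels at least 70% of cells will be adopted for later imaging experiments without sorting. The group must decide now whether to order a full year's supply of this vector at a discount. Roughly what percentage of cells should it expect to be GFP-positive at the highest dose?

AAV2 is a standard culture vector and 100,000 genomes per cell sounds generous, so it is natural to expect mostly green wells. But does a reputation earned in other cells tell you anything about yours? A subconfluent monolayer is accessible, and CMV is usually active, yet neither helps if the capsid delivers its genome poorly. Nothing in your plan establishes that it delivers well.

Reasoning can flag that gap, but the actual figure has to come from what has been measured experimentally in such cells. Renal epithelial cultures can be surprisingly resistant to AAV2, with only a small minority fluorescent after three days at your top dose. AAV6 can transduce the great majority under the same conditions.

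I would expect roughly 10% GFP-positive cells, far short of the 70% you need for imaging without sorting. That estimate has a narrow basis, and your cell source could behave differently, so I hold it with moderate confidence. Let the discount go. Buy small amounts of AAV6 and AAV2 carrying identical cassettes, and compare them by flow cytometry at the top dose alongside untreated wells. If AAV6 leads as expected, titrate it and order that in bulk.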